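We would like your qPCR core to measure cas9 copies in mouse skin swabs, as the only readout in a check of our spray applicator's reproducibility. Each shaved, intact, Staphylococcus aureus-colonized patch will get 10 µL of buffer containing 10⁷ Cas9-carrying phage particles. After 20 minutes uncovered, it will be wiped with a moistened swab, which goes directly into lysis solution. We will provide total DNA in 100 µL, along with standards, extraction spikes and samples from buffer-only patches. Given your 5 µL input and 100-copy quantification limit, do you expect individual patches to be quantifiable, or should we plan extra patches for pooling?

Ten million particles, at one cas9 copy each, would give 100,000 copies per microlitre if everything reached the 100 µL extract. A 5 µL reaction would then contain 500,000 copies, which is 5,000 times our limit. Individual patches remain quantifiable down to an overall recovery of 0.02%. Even if swabbing collected only 10% and extraction retained only 10% of that, each reaction would contain 5,000 copies.

A strong signal could mislead if it came from resident organisms or phage multiplication. The buffer-only patches would expose background cas9 or cross-contamination, and 20 minutes leaves little opportunity for substantial replication on skin, even if the phage can replicate. Inactive particles would also be counted, but that is appropriate when the question is how consistently material is deposited.

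A weak or absent signal would require a very large loss. Drying may reduce infectivity, but it does not remove a short qPCR target, and capsids protect DNA from skin nucleases. Intact skin keeps particles at or near the surface. Some phage may inject their DNA into S. aureus, which resists gentle lysis, but the swab collects bacteria along with free particles and no fraction is discarded before extraction. Even if 90% became inaccessible this way, on top of the losses above, about 500 copies would remain per reaction. Your spikes would reveal poor extraction or inhibition. Swabbing will contribute to the measured spread, but counting noise at these copy numbers should be small, and pooling would average away the patch-to-patch variation you want to see.

We expect individual patches to be comfortably quantifiable, so send one extract per patch and do not add patches for pooling.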